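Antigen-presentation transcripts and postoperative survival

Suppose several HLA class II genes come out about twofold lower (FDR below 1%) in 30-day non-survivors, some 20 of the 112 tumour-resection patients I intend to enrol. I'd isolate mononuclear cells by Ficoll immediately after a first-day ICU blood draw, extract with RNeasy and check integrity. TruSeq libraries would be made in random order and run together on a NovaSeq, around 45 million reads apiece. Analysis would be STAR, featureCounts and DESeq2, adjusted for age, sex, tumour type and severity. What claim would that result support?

Bulk RNA sequencing measures relative transcript abundance averaged over the cells collected. Depth, alignment or batch could mimic a mortality signal only if they tracked outcome. Here, libraries are randomised, sequenced together and aligned identically, and DESeq2 normalises depth, so a twofold technical shift across several well-expressed genes is implausible.

You could claim that lower first-day HLA class II transcript abundance in blood mononuclear cells is associated with 30-day mortality after adjustment for age, sex, tumour type and severity. That association is consistent with reduced antigen-presenting capacity, whether through fewer presenting cells or less expression per cell, in the patients who go on to die.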